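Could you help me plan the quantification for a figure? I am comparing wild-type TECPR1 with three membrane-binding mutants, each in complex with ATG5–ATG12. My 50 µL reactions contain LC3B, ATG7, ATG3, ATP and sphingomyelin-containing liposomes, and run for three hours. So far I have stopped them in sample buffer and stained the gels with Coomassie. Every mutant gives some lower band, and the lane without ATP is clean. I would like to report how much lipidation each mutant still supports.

Repeat the reactions and separate the membranes from the solution before running the gel. ATG7 and ATP convert LC3B into a soluble AMPylated intermediate that can run exactly where LC3B-II does. Even a dead mutant could therefore give your lower band. The clean lane cannot settle this, because neither species forms without ATP.

1. Clear your protein stocks by centrifugation. Alongside the four complexes, set up controls without ATG3, without liposomes and without ATP. The first matters most, as it keeps membranes and AMPylation but prevents conjugation.
2. After the incubation, spin at roughly 180,000 × g for 30 minutes. Add no sample buffer or detergent beforehand, since the liposomes must be intact.
3. Immediately draw off all the supernatant, which holds LC3B-I and the intermediate. LC3B-II stays in the pellet.
4. Make each fraction up to 75 µL at the same final sample buffer strength, and run 15 µL of each in neighboring lanes.
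5. Stain with Coomassie and measure the bands within the linear range, subtracting gel background.
6. Calculate **% lipidated = 100 × lower pellet band / all LC3B bands in pellet plus supernatant**. The lower supernatant band goes only into the denominator.

Before ranking the mutants, confirm that the lower pellet band needs ATP, ATG3 and liposomes. The pellets without ATG3 or liposomes show your background, including protein stuck to the tube. Check sedimentation with a fluorescent lipid too, because liposomes left in suspension make lipidation look low. If recovery is poor, spin longer or float them.

Please don't rescue the old gels by subtracting one control value. Wild-type reactions may consume intermediate that accumulates with a weak mutant. There is no established general size for this error, so estimate yours from the lower supernatant band's share of total LC3B. If that is negligible for every complex, unfractionated samples will do.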